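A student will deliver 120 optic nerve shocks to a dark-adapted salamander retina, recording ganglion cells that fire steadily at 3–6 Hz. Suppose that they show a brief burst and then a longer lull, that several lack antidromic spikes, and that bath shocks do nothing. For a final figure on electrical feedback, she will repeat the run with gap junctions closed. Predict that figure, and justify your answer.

Sparse firing can hide a lull, but these cells are comfortably above the 1 Hz needed. More important is that the same massive input precedes two effects, neither of which has yet been traced to a pathway. An intervention can act on cells' own properties as well as through their connections, and only the second action must stop when they are disconnected.

It is tempting to predict a flat histogram. However, ineffective bath shocks and missing antidromic spikes are both compatible with nerve stimulation changing excitability. A student expecting flatness might reject a successful block as a failure.

Which phase persists cannot be deduced, but in salamander it is known: the lull generally disappears and the burst stays. The burst may thus partly reflect intrinsic excitability, though the evidence is limited and isn't specific to cells without antidromic spikes.

She should follow the same cells into 100 µM meclofenamic acid and test early and late bins separately against the 320 ms before the shock. Her legend should cite the lost lull as evidence that the drug acted, and state that coupling alone is unlikely to account for the remaining burst.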